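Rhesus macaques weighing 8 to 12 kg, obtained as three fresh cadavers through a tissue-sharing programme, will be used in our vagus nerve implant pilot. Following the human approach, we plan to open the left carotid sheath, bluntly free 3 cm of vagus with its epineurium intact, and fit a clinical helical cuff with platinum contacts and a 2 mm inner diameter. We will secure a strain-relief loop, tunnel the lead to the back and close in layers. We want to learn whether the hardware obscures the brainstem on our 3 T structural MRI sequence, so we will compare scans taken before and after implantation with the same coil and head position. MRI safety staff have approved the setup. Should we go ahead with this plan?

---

A cuff made for people may not fit a macaque vagus exactly, and freeing 3 cm of nerve could disturb its blood supply. In a living animal we would worry about compression, ischaemia and poor electrical contact. Here there is no circulation or nerve function to preserve, and the cuff only has to stay in a realistic position. Macaques of this size should offer enough neck for the exposure, and the secured loop and closed tissues should hold even a slightly loose helix.

The shorter neck does put the metal closer to the brainstem than in a person. Platinum differs from tissue in magnetic susceptibility by roughly 300 parts per million, but the disturbance from a small object falls with the cube of distance. Treating a contact as a sphere of 1 mm radius, at an illustrative 2 cm we get a shift of a few hertz at 3 T, against typical structural bandwidths of a hundred or more hertz per pixel. The lead could have a larger effect through its alloy or induced radiofrequency currents, but that is precisely what the pilot will measure.

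Air left by dissection could masquerade as hardware artefact, since it would appear only in the second scan. Its susceptibility differs from tissue by about 9 parts per million, however, so a pocket of 3 mm radius at the same distance adds only a few hertz too. Any resulting signal loss should stay near the wound.

Cooling and other postmortem changes will alter relaxation times, so contrast may drift between scans. That would matter for quantitative tissue measurements, but diffuse drift looks quite different from a void or distortion spreading from an implant. The magnetic properties of the hardware do not depend on life, and each animal supplies its own baseline with matched coil and position.

We can be fairly sure that these three cadavers will answer the imaging question, so the pilot should proceed as described.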